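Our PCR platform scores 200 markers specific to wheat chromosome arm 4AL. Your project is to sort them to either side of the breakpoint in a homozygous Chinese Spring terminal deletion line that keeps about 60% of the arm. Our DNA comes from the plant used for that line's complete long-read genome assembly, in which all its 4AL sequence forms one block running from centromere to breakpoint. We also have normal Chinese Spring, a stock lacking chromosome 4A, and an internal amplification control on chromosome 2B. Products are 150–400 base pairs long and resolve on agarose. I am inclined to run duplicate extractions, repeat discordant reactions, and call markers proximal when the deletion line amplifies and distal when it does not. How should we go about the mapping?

Calling markers by presence or absence works if the line retains one continuous proximal piece of 4AL and nothing beyond it. Broken chromosomes can fuse, rearrange or lose internal segments before they heal, and deletion stocks can diverge over generations. An internal loss would make a proximal marker look distal, while a distal fragment moved elsewhere would do the reverse. Here, though, the complete assembly puts all the 4AL sequence in one block from centromere to breakpoint, and our DNA comes from that very plant. Neither hidden rearrangement nor later divergence is a realistic concern.

Wheat is hexaploid, so I next consider whether related sequences on other chromosomes could amplify and make a deleted marker appear present. The markers are specific to 4AL, and the stock lacking 4A tests that directly, because a product from elsewhere would appear in it too. The ancient translocations involving 4AL do not interfere either, since the deletion line and normal Chinese Spring share them. That common background also makes primer-site differences an unlikely cause of missing bands.

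A failed reaction could still mimic a deletion. However, the 2B control shows that each reaction contains amplifiable DNA, and normal Chinese Spring shows that the marker's primers work. Products of 150–400 base pairs tolerate moderate DNA fragmentation. Duplicate extractions and repeats of discordant reactions deal with sporadic dropout or contamination, while widespread contamination would show in the stock lacking 4A. Because the line is homozygous, there is no intact homologue to mask a loss, and no need to judge dosage from band brightness.

I am confident that your approach is sound, so we should map the markers as you propose. Run the duplicate extractions alongside both control stocks and repeat discordant reactions. For markers that amplify in normal Chinese Spring and fail in the stock lacking 4A, call them proximal when the deletion line gives the expected band, and distal when it gives only the 2B control.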